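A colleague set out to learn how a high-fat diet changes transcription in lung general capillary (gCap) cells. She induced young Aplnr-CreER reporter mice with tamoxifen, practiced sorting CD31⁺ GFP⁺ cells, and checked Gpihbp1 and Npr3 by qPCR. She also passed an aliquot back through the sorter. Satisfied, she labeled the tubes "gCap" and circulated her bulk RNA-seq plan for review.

The tubes should read "gCap-enriched." Arteries and veins hold roughly 4% of labeled cells in sections, possibly an undercount, and sort purity is unmeasured. A shift in their share could mimic a dietary response. Her checks cannot exclude this, since labeled venules express both transcripts and reanalysis merely confirms gating. Before sequencing, she should pilot a candidate CD157⁻ Kit-high gate, set with fluorescence-minus-one controls, alongside the parent and rejected fractions. She should adopt it only if the independent vessel markers Slc6a2, Amigo2 and Gja5 fall while Aplnr persists.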